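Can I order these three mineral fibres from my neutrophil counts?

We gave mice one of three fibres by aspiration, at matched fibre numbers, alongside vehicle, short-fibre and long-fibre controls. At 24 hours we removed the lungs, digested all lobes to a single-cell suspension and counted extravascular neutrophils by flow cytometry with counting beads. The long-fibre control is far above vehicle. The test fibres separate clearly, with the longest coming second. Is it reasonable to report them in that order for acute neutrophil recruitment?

Rank them by neutrophils per lung, as you planned, and show the spread within each group.

A long fibre coming second would deserve suspicion if the counts came from lavage. Congested, thickened regions may release few cells into a wash, so the most damaging fibre can look milder, and you would need sections of unlavaged lungs before ranking. You digested every lobe, however, so your cells never had to wash out through the airways. Those lodged in tissue were sampled too. Your order stands for neutrophil recruitment at 24 hours.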